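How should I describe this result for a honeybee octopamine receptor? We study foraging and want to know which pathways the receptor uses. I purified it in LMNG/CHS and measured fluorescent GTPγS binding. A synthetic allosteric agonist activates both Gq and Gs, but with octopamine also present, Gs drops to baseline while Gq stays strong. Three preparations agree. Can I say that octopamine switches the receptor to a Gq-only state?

Best answer: You need to see it in lipid first. Detergent can remove one G protein response under one ligand condition while sparing the others, even with CHS present. Your three preparations all sat in micelles, so their agreement cannot exclude this.

Divide a preparation between LMNG/CHS and 12% bicelles made from DMPC:CHAPSO at 2.8:1. In each, measure Gq and Gs with no ligand, octopamine, the synthetic agonist, and both, at saturating concentrations. Work well below the temperature that destroys half the radioligand binding in 30 minutes. Use Dunnett's test to compare each response with the ligand-free baseline from its own environment. Then measure IP1 and cAMP in cells expressing the full-length receptor, including the ligand mixture.

If Gs returns in bicelles, report a loss that depends on the environment. If it stays absent in bicelles and cells, your switch has support. Evidence for this detergent effect is narrow and may not extend to insects, which the comparison will tell you. Meanwhile, write that Gs activation was undetectable with both ligands in LMNG/CHS, possibly because the bilayer was missing, and needs testing in lipid.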